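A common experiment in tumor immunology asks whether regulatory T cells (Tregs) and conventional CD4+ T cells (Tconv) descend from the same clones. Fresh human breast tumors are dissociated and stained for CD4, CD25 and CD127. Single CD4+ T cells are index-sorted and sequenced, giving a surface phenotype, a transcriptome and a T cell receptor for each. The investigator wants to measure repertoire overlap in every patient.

Shared receptors arise when descendants of one T cell land in different gates, so overlap depends on what each gate contains. In blood, CD25+CD127+ cells are mostly conventional. In breast tumors, they can resemble activated Tregs and take part in much of the clone sharing with Tregs. Calling them Tconv then scores sharing between two Treg-like populations as sharing between lineages.

Keep three groups: CD25-negative, CD25+CD127-low and CD25+CD127+. Treat the last as provisionally Treg-like, and compare it with both others in the same tumor. FOXP3, CCR8, LAYN and CTLA4 support that reading, whereas high CD40LG, TCF7 and ANXA1 without those genes favor conventional identity. This check matters because the evidence comes from few tumors.

For each patient, calculate all three pairwise Morisita–Horn similarities as 2Σpq/(Σp² + Σq²), where p and q are a clone's frequencies in the two groups. List clones common to all three, and compare sharing with sort impurity. Pool groups only as a sensitivity analysis. Sharing establishes neither suppressive function nor a direction of conversion.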